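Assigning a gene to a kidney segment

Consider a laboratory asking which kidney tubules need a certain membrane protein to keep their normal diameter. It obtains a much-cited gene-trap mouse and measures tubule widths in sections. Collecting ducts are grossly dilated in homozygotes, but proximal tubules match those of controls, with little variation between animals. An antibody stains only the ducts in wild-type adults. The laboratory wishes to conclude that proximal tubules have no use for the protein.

That conclusion requires an animal with none of the protein. A trap usually leaves the coding exons intact, and transcripts that skip the cassette can sustain a tolerant tissue while a sensitive one fails. Neither dramatic dilation nor consistent measurements exclude this. The decisive test is a verified germline deletion, made and used as follows.

1. Obtain a floxed allele whose recombination disrupts the coding sequence early. Mate carrier males to females with a germline driver such as Sox2-Cre.
2. Genotype the offspring for the deletion. Backcross for about five generations to remove Cre and standardize the background.
3. Intercross heterozygotes, expecting one quarter nulls and one quarter wild types. If viability is normal, 40 pups give roughly a 90% chance of at least six of each.
4. Confirm that the protein is gone by western blot, using a validated antibody or epitope tag.
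5. Measure both segments in null, trap and wild-type mice of matching age and background. Keep heterozygotes separate, since losing one copy may matter.
6. Assay correctly spliced transcript and full-length protein in trap kidneys. A milder phenotype alone is only indirect evidence of residual function.
7. Reexamine the unstained tubules across development with a tagged allele or single-cell sequencing. Image entire cells, since one plane can miss localized protein.
8. To learn which cells supply the protein, delete the gene in candidate populations singly and together, and compare severity with the null, because neighbors can compensate. Place the floxed allele opposite the deletion, with deletion heterozygotes as the baseline. A trap might add effects of its own, although evidence for this is thin.

If proximal tubules widen in nulls, both segments need the gene. If trap and deletion agree on every readout, the trap can stay in use. Until then, report that no proximal defect was detected with this allele.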